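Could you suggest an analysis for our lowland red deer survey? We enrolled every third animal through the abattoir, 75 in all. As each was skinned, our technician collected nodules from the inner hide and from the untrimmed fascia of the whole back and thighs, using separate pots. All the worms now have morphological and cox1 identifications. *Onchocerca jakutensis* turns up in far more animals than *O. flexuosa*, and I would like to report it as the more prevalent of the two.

Your data suit the standard analysis. A shortage of *O. flexuosa* is misleading when nodules come only from hides, because that species tends to remain in the back-muscle fascia while *O. jakutensis* lifts off with the skin. Your technician searched that fascia before trimming, as well as the hide, so each species was sought where it lies. No further collection or adjustment is called for.

1. Give each deer one row, and mark a species present if it was confirmed in either pot.
2. Count the deer with *O. jakutensis* alone, *O. flexuosa* alone, both and neither.
3. Divide each species' total, including mixed infections, by 75, and add a 95% binomial confidence interval. Taking every third animal means that visible nodules did not influence selection.
4. Compare the two prevalences with an exact McNemar test, since both were measured on the same deer.
5. Describe both searched surfaces in your methods.

If the comparison supports the difference, say plainly that *O. jakutensis* nodules were more prevalent than *O. flexuosa* nodules among deer passing through this abattoir.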